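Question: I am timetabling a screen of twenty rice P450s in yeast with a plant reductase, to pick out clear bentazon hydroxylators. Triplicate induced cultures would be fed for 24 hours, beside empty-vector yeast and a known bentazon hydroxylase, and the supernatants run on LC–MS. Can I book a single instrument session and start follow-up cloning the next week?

Best answer: Oxidation by the yeast's own enzymes is the usual worry, and your empty-vector cultures already cover it.

The timetable also depends on one format being enough. A screen in living cells can overlook a capable enzyme if the compound fails to reach it. That is probably why nicosulfuron can give nothing in cultures whose microsomes hydroxylate it, and with that herbicide you would need time for membrane preparations.

Your substrate, though, is bentazon, which intact yeast expressing a suitable P450 does convert to detectable product. Your positive control uses that same compound in the same format, and you want hits, with no need for specific activities.

Book the one session, with room for your 66 samples and the usual blanks, and plan to clone the hits the following week.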